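An assay misses real activity when it requires a response that the activity need not produce.

Guide RNAs intended for paired, single-strand DNA nicking are often tested singly with an enzyme that cuts both strands. Some useful guides fail, possibly because that test needs an additional cutting domain.

Likewise, the worm regulator DAF-16 is commonly assessed by induction of two genes. A sensory mutant can depend on it for longevity while inducing neither, mainly lowering other targets for reasons unknown. Both tests define success too narrowly.

**Worked case**

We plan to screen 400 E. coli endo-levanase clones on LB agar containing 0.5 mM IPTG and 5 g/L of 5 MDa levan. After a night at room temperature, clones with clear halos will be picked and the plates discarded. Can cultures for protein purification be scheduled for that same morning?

This schedule lets one indirect sign decide everything, so positives lacking it disappear. Clearing stands where double-strand cutting and gene induction stood, and excellent clones could be thrown away.

The particular fact needed is that partial digestion can increase this agar's turbidity. Expressing cells give a wide cloudy halo, whereas about 20 µg of purified enzyme gives a clear centre with a cloudy margin.

Keep the plates, shortlist both appearances, and reserve the morning for thin-layer chromatography. Melt zone, distant and empty-vector plugs at 100°C and load 0.5 µL of each. Start purification cultures from clones whose zones show an oligosaccharide ladder missing from the controls.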